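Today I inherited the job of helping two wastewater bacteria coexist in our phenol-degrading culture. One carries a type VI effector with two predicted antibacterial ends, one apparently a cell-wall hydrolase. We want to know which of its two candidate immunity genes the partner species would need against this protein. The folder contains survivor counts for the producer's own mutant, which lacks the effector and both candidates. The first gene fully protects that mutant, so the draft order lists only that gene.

What do those counts actually tell me? They show what the producer needs. Its cells might withstand a delivered, active hydrolase without any immunity protein, while the partner could die from it. In that case I would be discarding an essential protector. Such resistance has been documented only sparsely, so I need to test for it by mapping in both species.

First I will express each domain in the partner, directing the hydrolase to the periplasm and using the secretion domain alone as a control. That checks susceptibility, but delivery still needs a competition.

The attacker is the main job. Kin are immune to its other effectors, whereas the partner could be killed by any of them, concealing a real rescue. I will find them by comparing wild-type and secretion-deficient secretomes, then delete them along with our effector, leaving structural and immunity genes intact. I need continued Hcp secretion and no more killing than a secretion-deficient mutant causes. Extra killing sends me looking for another effector. If secretion suffers, I will inactivate the effectors catalytically instead.

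Into this background go empty vector, the full effector and each single-domain truncation, always keeping the entire secretion domain. I will check secretion of each protein, confirm that the full version restores killing, and carry a secretion-deficient control.

The partner and the deleted kin each need four versions, carrying empty vector, the first gene, the second or both. I will start with a 4:1 excess of attackers for four hours on agar, tune until full effector and vector separate clearly, and compare log survivors within species.

A gene belongs to a domain if it alone blocks that truncation. If both domains harm the partner, it should need both genes. If the hydrolase harms neither species, I cannot label it inactive without trying other prey or conditions. The order can wait.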